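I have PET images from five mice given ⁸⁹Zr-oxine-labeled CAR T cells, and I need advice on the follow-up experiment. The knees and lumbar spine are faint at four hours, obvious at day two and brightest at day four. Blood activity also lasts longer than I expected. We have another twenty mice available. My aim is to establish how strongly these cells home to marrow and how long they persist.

A quick reading would credit your cells with marrow homing and persistence that may largely belong to escaped zirconium. Dying cells shed the metal into blood, and bone collects it. Adding a killed-cell group would only demonstrate the problem.

Repeat the experiment with deferoxamine, 50 mg/kg into alternating leg muscles, under your animal approval. Above all, begin half an hour before the cells and keep dosing three times daily until imaging ends. Released metal is then mostly excreted before bone can trap it. Had you used ⁶⁸Ga, you would choose deferiprone.

Keep an unchelated group to estimate removable signal, and give free ⁸⁹Zr with and without drug to assess what is left. Live cells seem to keep their label, but verify that against buffer, including long incubations. Check that blood curve areas agree with donor qPCR, and count marrow apart from bone.

Homing that is real should remain visible, though signal cannot prove the cells are alive. Experience with this regimen is limited, so check tolerability and whether iron depletion affects your T cells.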